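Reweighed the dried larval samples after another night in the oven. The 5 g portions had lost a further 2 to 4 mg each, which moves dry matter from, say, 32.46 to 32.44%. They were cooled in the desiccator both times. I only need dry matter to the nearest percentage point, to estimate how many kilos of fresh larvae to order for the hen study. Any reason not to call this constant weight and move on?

No, call it constant weight and move on. A loss of 2 to 4 mg from a 5 g portion is only 0.04 to 0.08 percentage points of dry matter, far below the precision you need and probably below the variation between batches of larvae. Record the final weights, oven temperature and drying time, and use 32%.

For the order, divide the dry larval mass you need by 0.32, which gives about 3.1 kg fresh per kilo of dry matter. I'd add 10 to 15% for handling losses and a wetter delivery.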